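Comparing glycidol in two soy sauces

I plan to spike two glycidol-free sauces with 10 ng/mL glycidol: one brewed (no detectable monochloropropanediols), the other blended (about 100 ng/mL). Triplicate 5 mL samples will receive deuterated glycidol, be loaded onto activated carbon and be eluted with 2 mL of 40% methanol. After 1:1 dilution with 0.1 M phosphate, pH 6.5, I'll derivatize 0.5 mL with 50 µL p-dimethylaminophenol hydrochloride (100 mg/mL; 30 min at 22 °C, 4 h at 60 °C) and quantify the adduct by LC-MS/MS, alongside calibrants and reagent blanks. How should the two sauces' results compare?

The two sauces should give essentially the same result, about 10 ng/mL each, within ordinary replicate scatter.

The difference worth considering is the monochloropropanediol (MCPD) in the blended sauce, because it can lose hydrogen chloride and close to glycidol. Glycidol formed during heating would yield the same adduct, and neither the internal standard nor the reagent blanks would correct for it. From the molecular weights, 74 and 110.5, complete conversion of 100 ng/mL MCPD would give about 67 ng/mL glycidol. Even if all the MCPD came through the carbon step, about 1.5% would have to convert to add 1 ng/mL, roughly the smallest difference that triplicates might reveal.

Ring closure requires a hydroxyl group to be deprotonated, so it is fast in alkali and slows about tenfold for each unit fall in pH. Your buffer starts at pH 6.5, where the reaction is already slow. You then add about 29 µmol of an amine hydrochloride to only 25 µmol of phosphate, which will make the mixture more acidic still. Under those conditions, a rough estimate for four hours at 60 °C is conversion of under 1%, adding a few tenths of a ng/mL at most. Appreciable interference would need a more alkaline or much hotter reaction, or far more MCPD than this sauce contains.

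The sauces may also differ in recovery from the carbon and in ion suppression. However, deuterated glycidol goes in before extraction and passes through elution, derivatization and ionization with the analyte, so those differences largely cancel in the peak area ratio. The raw peak areas may differ between the brewed and blended sauces, but the calculated concentrations should agree.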